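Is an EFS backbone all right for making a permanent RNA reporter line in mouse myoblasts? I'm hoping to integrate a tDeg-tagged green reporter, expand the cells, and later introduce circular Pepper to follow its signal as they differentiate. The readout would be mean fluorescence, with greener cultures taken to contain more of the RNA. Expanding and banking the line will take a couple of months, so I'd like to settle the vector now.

Compare it with UbC before banking. In transiently transfected HEK293T cells, EFS-driven tDeg reporters are bright without Pepper and activate only about twofold, whereas UbC gives a nearly dark background and roughly tenfold activation. That ranking isn't established for myoblasts or integrated reporters, so don't presume either outcome.

Make a small stable pool with each promoter. Run flow cytometry 24 h after transfecting with or without Pepper, alongside untransfected parental cells. Look for near-parental fluorescence without Pepper and a large rise with it. Bank the EFS pool if it meets that standard, and switch to UbC if only EFS glows.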